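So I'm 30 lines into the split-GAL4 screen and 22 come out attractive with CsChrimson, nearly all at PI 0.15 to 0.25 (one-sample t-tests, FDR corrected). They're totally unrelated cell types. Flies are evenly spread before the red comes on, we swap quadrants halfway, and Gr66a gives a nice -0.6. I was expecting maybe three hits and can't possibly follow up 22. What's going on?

Most likely your flies are mildly attracted to the red light itself, which they can see. That preference follows the quadrant swap, and testing against zero counts it as a hit. Gr66a is strong enough to override it.

1. Cross empty split-GAL4 to the same CsChrimson stock and test with identical retinal and light. Ordinary empty GAL4 is no substitute, as it may lack the attraction. A PI near 0.2 confirms a shared baseline. Meanwhile, attraction in a few hits reared without retinal would point to vision.
2. Retest against that control, using Dunnett's test or FDR correction, and include it every session.
3. Revisit the other eight lines, since one scoring zero may really be aversive.
4. If the baseline is troublesome, use the lowest intensity that keeps Gr66a strong.

Follow up only lines that differ from the control and repeat with fresh crosses.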